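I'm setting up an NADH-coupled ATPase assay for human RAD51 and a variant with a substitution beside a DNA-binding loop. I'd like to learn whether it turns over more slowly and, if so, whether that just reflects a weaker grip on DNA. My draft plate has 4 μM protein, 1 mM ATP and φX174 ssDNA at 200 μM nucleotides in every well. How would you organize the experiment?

Make DNA the variable on your plate. Your draft supplies 50 nucleotides per protomer, which would be fine if activity leveled off. Wild-type RAD51 instead slows once DNA exceeds its optimum, enough to erase a difference of close to twofold.

First, give each protein a row containing 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides, with your planned protein and ATP concentrations. Expect wild type to be fastest around 12 μM, or three nucleotides per protomer. That expectation rests on limited conditions, so let your row confirm it.

Next, overlay the absolute rates, including the DNA-free wells. If the variant crests at the same concentration but lower, and extra DNA does not restore it, a weak grip is unlikely to be the cause. If it crests further along the row, suspect binding or assembly, remeasure your protein stocks and test binding directly.

Finally, if the optima coincide, use that DNA concentration for a triplicate ATP series from 5 μM to 1 mM, and fit kcat and Km.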